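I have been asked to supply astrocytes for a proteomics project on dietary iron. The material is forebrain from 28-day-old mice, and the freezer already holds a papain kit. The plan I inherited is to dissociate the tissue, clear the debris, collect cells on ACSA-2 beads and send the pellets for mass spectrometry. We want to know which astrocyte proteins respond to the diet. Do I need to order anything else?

I need anti-O4 beads. Otherwise my pellets could be just 60% astrocytes and a third oligodendroglia, which survive debris removal and probably bind ACSA-2 too. I will block Fc receptors, incubate with anti-O4 beads for 15 minutes in the fridge, wash and run a magnetic column. Only then will I add ACSA-2 beads, to the pooled flow-through and washes, and select. That should mean roughly 85% astrocytes, with around 6% O4-positive cells. These estimates are thinly supported, so I will first stain preparations made both ways for ACSA-2 and O4.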